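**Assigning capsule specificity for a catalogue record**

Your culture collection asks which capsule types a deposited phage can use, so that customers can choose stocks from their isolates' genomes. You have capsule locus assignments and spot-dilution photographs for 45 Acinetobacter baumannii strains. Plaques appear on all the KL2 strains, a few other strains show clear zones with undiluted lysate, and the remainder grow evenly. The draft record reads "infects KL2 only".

**Problem:** The photographs establish where the phage plaques. The word "only" also claims that the other strains cannot support it, yet either clear zones or intact lawns can belong to strains that produce phage in broth.

**Fix:** Test those strains before assigning specificity. Add 10^4 PFU/ml to overnight cultures diluted 1:100 in 6 ml LB, in triplicate. Keep them shaking at 37°C through three daily growth cycles linked by 1:100 transfers. Filter a sample from each cycle and count plaques on a KL2 strain. This readout is essential, because the test strain's own lawn and its optical density may both show nothing.

Carry along a KL2 positive control, uninfected cultures and phage in sterile medium. Leftover input should finish around 1 PFU/ml, too little for a spot to detect. Persistent titres well above this indicate replication if the controls behave. Recheck delayed or lone positives from the deposited stock, as mutants may be responsible.

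**Revised record:** List capsule types separately under "forms plaques", "replicates in liquid" and "no infection detected". Avoid attributing differences between agar and broth to capsule expression, which remains an unproven cause.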